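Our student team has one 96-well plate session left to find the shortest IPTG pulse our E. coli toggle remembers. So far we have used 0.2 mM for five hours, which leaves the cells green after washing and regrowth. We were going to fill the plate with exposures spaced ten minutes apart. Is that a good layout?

Divide the plate among concentrations as well as times. Use 0.2, 0.5, 1 and 2 mM for 15, 30, 60 and 300 minutes, with replicates and uninduced and no-feedback controls. A dose that works over five hours can be much too low for a quick pulse, so your layout could overestimate the minimum severalfold. Wash twice, regrow for several doublings and count green cells, excluding doses that hurt growth. Give the shortest adequate pulse for each concentration. If 2 mM is still improving matters, say that shorter pulses may be possible.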